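As an adult worm ages, its intestine can start expressing transgenes driven by the supposedly neuronal rab-3 promoter. I note the consequence: silence a gene with this tool, and a lifespan change assigned to neurons might belong to the gut.

Likewise, a driver that marks Merkel touch cells in mouse skin can mark mostly other cells in the mouth, whose calcium signals then pass for Merkel responses. Both times, unrecognised members lend their properties to the named group.

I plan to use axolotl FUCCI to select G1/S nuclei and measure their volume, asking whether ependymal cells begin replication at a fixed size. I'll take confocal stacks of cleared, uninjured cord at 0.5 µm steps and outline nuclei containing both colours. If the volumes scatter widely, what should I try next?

Finer optics can wait. My selection rule stands where those drivers stood, and its unrecognised members could be G2/M nuclei, which can also show both colours. Having replicated, they're probably larger, so I'd overestimate size and might wrongly reject a threshold. The second window isn't reported consistently across labs, so I'll test for it.

I'll label with EdU until fixation, exceeding the roughly nine hours of G2 plus M. Mitoses should take the label, and mVenus-only nuclei should essentially lack it. Then I'll discard mitoses and labelled double positives as G2/M, and measure only the unlabelled double positives as G1/S.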